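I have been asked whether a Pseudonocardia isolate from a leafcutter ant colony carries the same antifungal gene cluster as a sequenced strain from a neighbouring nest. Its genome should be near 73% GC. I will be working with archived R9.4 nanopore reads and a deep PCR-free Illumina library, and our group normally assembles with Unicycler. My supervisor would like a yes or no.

An intact cluster in the hybrid would settle a yes. A no takes more work, because short-read-first hybrids can lose whole clusters in Pseudonocardia with exactly this kind of data. Not every lab gets the same result, so I need to examine this isolate.

I'll filter out nanopore reads under 500 bases or mean quality 9, hoping to retain about 70×, and give Canu only those that pass. R9.4 needs Pilon polishing, though frameshifts may remain as errors wherever short reads don't map uniquely.

I'll annotate both versions and align their DNA, disregarding contaminants and duplicated ends. Should the hybrid lack regions with unbroken long-read coverage, I'll switch to Canu's version, retaining read-supported sequence exclusive to the hybrid. Otherwise, I'll stay with Unicycler's.

If the cluster appears in neither, I'll map raw long reads to the neighbour's genome. Coverage across it means yes. Covered flanks, preferably bridged by reads, with nothing specific to the cluster support no. Anything ambiguous goes to my supervisor as "not detected in this assembly", with the methods named.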